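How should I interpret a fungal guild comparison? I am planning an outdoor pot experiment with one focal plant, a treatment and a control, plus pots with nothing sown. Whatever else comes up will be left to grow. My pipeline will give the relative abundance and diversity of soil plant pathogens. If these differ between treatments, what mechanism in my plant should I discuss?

Best answer: Hold off on the mechanism until you know which fungi moved. A single taxon can generate most of a change in the guild's share, and can shift its diversity too. Being listed as a plant pathogen doesn't mean it attacks your species. Its host could be something as easily overlooked as moss.

Look at the top variants and test genera individually, for example with negative binomial models and false discovery rate correction. Then run your two guild models again, minus the dominant responder. Show both versions and compare the sizes of the effects, as crossing a significance threshold tells you little about what remains.

Next, check that the main taxa are correctly named, and read their host records. Generalists remain candidates, and abundance is no reason to dismiss anything. Write down what else grows in each pot. A fungus missing from unsown pots isn't necessarily yours, since planting can also alter shade, dampness and neighbours.

An effect that survives among plausible pathogens of your species makes plant mechanisms worth testing. One that fades belongs mostly to the omitted taxon. If that taxon's host is doubtful, examine your plant and its neighbours separately for infection before claiming or denying changed pressure.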